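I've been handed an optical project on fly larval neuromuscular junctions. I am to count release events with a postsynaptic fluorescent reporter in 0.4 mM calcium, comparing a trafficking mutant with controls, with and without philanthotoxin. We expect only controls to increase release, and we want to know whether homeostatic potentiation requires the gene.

I must repeat any block at 1.5 mM calcium, keeping magnesium and the imaging method unchanged. In electrical recordings, an occasional mutant fails completely at low calcium yet compensates fully at 1.5 mM, because induction survives while expression becomes calcium-sensitive. That is reason to check my optical assay too.

For each genotype and concentration, I'll compare events per stimulus in treated and untreated junctions. I'll describe recovery as a calcium-sensitive defect, and write "required" only if the mutant fails in both baths while controls compensate.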